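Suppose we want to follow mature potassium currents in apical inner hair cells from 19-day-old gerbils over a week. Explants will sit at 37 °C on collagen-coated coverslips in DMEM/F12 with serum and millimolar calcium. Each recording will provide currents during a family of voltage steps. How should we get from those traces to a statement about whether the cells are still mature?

Start with how the trace arises. Each outward component follows I = g × a(V,t) × (V − E_K), where g is available conductance and a is the activated fraction. BK channels activate within about a millisecond, when the slow channels have barely opened. Hence, near −25 mV and after leak subtraction,

I(0.7 ms) ≈ I_BK, whereas I(late) = I_BK + I_slow.

A large late current therefore cannot establish maturity. Indeed, these cells lose BK current by about day 5 yet remain recordable for at least eight days.

Next, consider what sustains BK conductance. Resting transducer current helps maintain it, at least partly by depolarising the cell, and millimolar calcium suppresses that current. Explant stress may add to the loss. Lowering calcium relieves the suppression and retains BK longer, although permanent retention is not established.

Maturity also requires absent I_K1, which on thinner evidence can return, so include hyperpolarising steps from −64 mV.

Buffer the medium to about 40 µM calcium with 2.2 mM HEDTA, and compare both currents with acute tissue and equally old untreated cultures.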